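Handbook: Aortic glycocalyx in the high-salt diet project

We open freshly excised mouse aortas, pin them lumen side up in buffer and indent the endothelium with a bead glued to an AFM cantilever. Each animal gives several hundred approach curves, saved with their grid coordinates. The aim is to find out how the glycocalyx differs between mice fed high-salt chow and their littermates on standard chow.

Classify the curves before averaging anything. Excised endothelium has covered and bare patches. Bare cells often stiffen with depth, which the brush model misreads as a short brush on a stiff cell. Pooled means or medians therefore make lost coverage look like thinning.

1. Record randomly placed grids with a 4.5 µm diameter bead, 3 µm spacing and 0.5 nN maximum load. Keep curves without a modulus plateau, because rejecting them can remove bare sites.

2. Fit F = (16/9)E√R δ^(3/2), with bead radius R and indentation δ, near contact and near maximum load. You will need both the shallow and deep moduli.

3. Calculate separation h = Z₀ − Z + d + δ from the deep fit, where Z₀ is its contact position, Z is piezo position increasing toward the tissue and d is deflection. Fit F = 50k_BT R N^(3/2) L exp(−2πh/L) over 0.2 < h/L < 0.9. Length L and grafting density N are provisional, since bare sites return them too.

4. Fit a two-component Gaussian mixture to log deep modulus and log L, keeping the best of many random starts. Give each curve its most probable label. Long and soft means covered, while short and stiff means bare.

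5. Check the split, because the algorithm always returns two groups. Labels should form patches, and covered sites should have shallow moduli around 0.1–0.5 kPa. Partial hyaluronidase digestion should move curves into the bare cluster while barely shifting the centers.

6. Keep L, N and the deep modulus for covered sites. Keep only the shallow modulus for bare sites, whose brush values are artifacts.

7. Report each mouse's covered fraction separately from its covered-site length, since coverage can fall first. Add each class's modulus and effective coverage, which is covered fraction times mean covered-site NL. Average lengths and moduli logarithmically.

Validation is limited and lacks confirmation by staining, so "bare" means only that no brush was mechanically detectable.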